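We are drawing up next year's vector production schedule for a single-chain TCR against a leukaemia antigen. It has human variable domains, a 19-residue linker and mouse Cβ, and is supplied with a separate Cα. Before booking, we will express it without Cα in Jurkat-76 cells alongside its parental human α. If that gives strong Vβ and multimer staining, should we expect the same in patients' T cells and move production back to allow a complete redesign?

Do not schedule a redesign on that result. It would show that the chains can pair when α has no alternative. Full-length human β can cut such surface staining about fivefold, and endogenous β probably competes similarly in T cells. Your multimer signal would also be ambiguous, since an intact construct may simply borrow the α chain's Cα.

Put these steps ahead of the booking.

1. Introduce a silencing CDR3α point mutation. Confirm that the mutant reaches the surface with Cα but binds no multimer. Binding restored by parental α then indicates Vα replacement, although it says nothing about new specificities.
2. Express the mutant alone, with Cα, with parental α, and with parental α plus human β of another Vβ family. Include the intact construct plus Cα, with and without unrelated α, to measure surviving intended binding. Electroporate 5 μg RNA per 5 × 10^6 cells and read after 12 hours.
3. Stain for the construct's Vβ and cognate multimer. If parental α gives no rescue, try other α chains by Vβ staining, as they vary widely.
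4. Compare mutant plus parental α with mutant plus Cα in primary T cells. Measure multimer binding and function against processed antigen and pulsed peptide, using 10^−6 M for proliferation. Do this even if β erased binding in Jurkat-76, because functional hybrids can still form here.
5. If mispairing persists, add a disulfide between Vα and the linker's C-terminal end. Vα G49C (IMGT numbering) joined to a cysteine at linker position 16, 17 or 18 works in a human gp100 receptor and is a starting point for yours. It reduces Vα replacement while preserving avidity and killing, but some peptide-driven hybrid activity remains, so retest.

Keep the construct if β removes restored binding, allow time for one disulfide round, and commit to production only after the primary-cell results.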